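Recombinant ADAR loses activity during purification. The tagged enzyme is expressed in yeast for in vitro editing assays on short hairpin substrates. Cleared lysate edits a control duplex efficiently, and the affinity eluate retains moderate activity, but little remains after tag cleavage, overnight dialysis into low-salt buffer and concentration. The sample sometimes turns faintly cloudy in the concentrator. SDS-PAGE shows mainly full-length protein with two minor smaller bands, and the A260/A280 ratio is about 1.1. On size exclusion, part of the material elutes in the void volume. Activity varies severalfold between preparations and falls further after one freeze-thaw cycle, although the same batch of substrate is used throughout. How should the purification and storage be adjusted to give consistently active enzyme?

The enzyme is most likely aggregating in low salt, worsened by bound RNA (pure protein has an A260/A280 near 0.6).

Wash the affinity resin with 0.75 to 1 M NaCl, then add a heparin step to remove remaining RNA. Replace dialysis with size exclusion in 20 mM HEPES pH 7.5, 200 to 300 mM KCl, 10% glycerol and 1 mM DTT, discarding the void. Work cold with protease inhibitors, concentrate minimally, and flash-freeze single-use aliquots in 20% glycerol for storage at -80°C.

Assay equal amounts of enzyme after each step, at matched final salt near 100 mM, to locate any remaining loss. If cleavage is responsible, leave the tag on. If soluble enzyme remains inactive, try adding low micromolar IP6, its structural cofactor.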